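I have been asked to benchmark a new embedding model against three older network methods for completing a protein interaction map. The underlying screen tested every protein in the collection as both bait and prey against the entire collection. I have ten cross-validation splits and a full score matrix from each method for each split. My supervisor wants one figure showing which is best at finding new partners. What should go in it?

The usual figure ranks each whole matrix and plots precision among the top K pairs. Its flaw is that the diagonal, where a protein meets itself, is a much easier place to guess. Some methods ignore those cells and others favor them, so the bars may compare different tasks.

Measure the imbalance first. For N proteins with S self-interactions and E other interactions, divide S/N by E/[N(N−1)/2]. That ratio estimates the gain from blindly guessing the diagonal. Then count self-pairs in every top list. Counting distinct proteins will not reveal them, since each self-pair brings a different protein.

Make two panels. For the main one, drop diagonal and training pairs from all candidates, drop self-interactions from the held-out positives, select a new top K, and recompute precision and precision-recall area. Include a degree-product baseline to expose reliance on hubs. In the other, evaluate self-pairs alone against random ordering and ordering by training degree.

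Your embedding model may have no such preference. Call it the better partner finder only if it leads in the main panel.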